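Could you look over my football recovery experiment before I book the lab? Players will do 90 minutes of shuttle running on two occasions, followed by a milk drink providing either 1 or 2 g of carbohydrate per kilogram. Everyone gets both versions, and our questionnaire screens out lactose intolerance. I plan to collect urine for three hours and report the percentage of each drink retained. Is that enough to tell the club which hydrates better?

Carbohydrate that goes unabsorbed holds water in the bowel, and a urine collection never sees that water leave. Your larger dose makes this more likely, particularly after hard exercise and even in players who pass your questionnaire. The extra stool loss could wipe out or reverse a urine advantage, so the first step below matters most.

1. Collect and weigh stools separately from urine on both days, noting consistency. No bowel movement counts as zero.
2. Extend recovery to at least four hours, and ask the next morning about diarrhoea.
3. Provide meals low in fermentable carbohydrate the day before. Record symptoms and breath hydrogen at baseline and half-hourly. A rise above 10–20 ppm suggests malabsorption but cannot tell you the volume lost.
4. Total the water in drinks and food, excluding solids. Subtract urine, stool water, sweat and respiratory losses. Dry stool samples to find their water content, or try 75–90%.
5. Inspect each player's paired results alongside nude mass, plasma osmolality and plasma volume.

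Name a winner only if it holds across plausible stool water contents. Little evidence exists on the size of this effect, so either drink could still come out ahead.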